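A substance can be scarce in the very place where it is made, provided that it disappears quickly enough.

Analysts seeking the metabolite behind a drug's effect often test whatever rises most inside treated cells. Yet the active one can fall there, possibly because it is exported, while dilution hides it in the medium. Any survey of a single compartment can confuse rapid loss with low production.

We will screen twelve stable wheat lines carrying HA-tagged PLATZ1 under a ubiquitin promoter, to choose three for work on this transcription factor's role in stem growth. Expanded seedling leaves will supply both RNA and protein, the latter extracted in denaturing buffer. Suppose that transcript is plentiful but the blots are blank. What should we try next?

Here too, production is being judged by what remains in one place, and fast removal can leave almost nothing.

- The metabolite corresponds to PLATZ1-HA.
- The cell extract corresponds to the leaf sample.
- Possible export corresponds to probable destruction by the proteasome.
- Dropping the active compound corresponds to discarding a good line.

The remedies differ, because an exported molecule can be sought outside the cell, whereas no buffer recovers a protein destroyed before harvest.

Change the tissue. PLATZ1-HA can be missing from leaves while accumulating where its native gene is most active. Collect shoot apices with their unelongated nodes at about the four-leaf stage, using spare transgene-positive siblings because dissection destroys the shoot. Compare all lines at that stage, with nontransgenic controls. To explain the blanks, give their leaf protoplasts 50 µM MG132, a proteasome inhibitor, or DMSO for zero, two and four hours. A band only with inhibitor points to turnover.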